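## A securin degron can disagree with the deletion

When you use a degron background to ask whether an allele raises or lowers activity, treating the degron as a null can reverse your reading. This happens with securin (Pds1) and separase (Esp1) in budding yeast.

PDS1-AID cells grow poorly on auxin. Extra wild-type ESP1 or phosphomimetic ESP1-3D worsens growth, while non-phosphorylatable esp1-3A partly restores it. In pds1Δ cells, both alleles are harmful. Securin helps separase enter the nucleus as well as inhibiting it, so you might assume that depleted cells lack separase function and call the rescuing allele more active.

## Why depleted cells are sick

They grow poorly because they have too much separase activity.

How securin is removed is a likely, but not established, reason for the disagreement with pds1Δ. The tag, OsTIR1, auxin and growth history also differ. Spotting both backgrounds side by side, each carrying OsTIR1 and on the same auxin plates, will settle whether the removal method matters, though not why.

One possible mechanism is that the remaining securin, roughly 10–20%, suffices to import and activate separase but not to restrain it. Another is that permanent loss allows adaptation or aneuploidy that acute loss does not.

## Calibrate with extra ESP1

Give your PDS1-AID OsTIR1 strain either a centromeric wild-type ESP1 plasmid or empty vector. Grow the cells under plasmid selection, then spot ten-fold dilutions with and without 500 µM indole-3-acetic acid at 25°C. Compare your allele with wild-type ESP1 in the same degron background.

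Extra ESP1 shows only what more activity does, so include a known mild esp1 hypomorph, if available, to check the other direction. Growth suggests an allele's activity without measuring it, since altered localization or binding could give the same result.

## Where this holds, and where the degron matches the null

This pattern holds in W303 at 25°C for this allele pair at three central Cdk1 sites, although esp1-3A does not rescue depleted cells that also lack CDC55. Don't assume that the pattern carries over to other alleles, depletion depths, temperatures, strains or species.

For simply detecting a harmful interaction with ESP1-3D, either the degron or the deletion works.

## Reading your allele

If extra ESP1 worsens growth only on auxin, read an allele that improves growth as probably less active, and one that worsens it as probably more active. If extra ESP1 rescues, that points to too little separase, and this reading does not apply. If nothing changes, the assay is uncalibrated, so do not assign a direction.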